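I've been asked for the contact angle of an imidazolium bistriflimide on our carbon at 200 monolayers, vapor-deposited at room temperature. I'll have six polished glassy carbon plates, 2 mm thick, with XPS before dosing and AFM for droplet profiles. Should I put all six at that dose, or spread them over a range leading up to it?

A surface checked before wetting and trusted afterwards makes me pause, because liquids can loosen whatever is lightly stuck down. Aerogel implant sections can slip off slides during staining, leaving gaps that mimic resorption. Similarly, 20 nm of evaporated carbon on indium tin oxide opens by about 200 monolayers of such a liquid, so droplets may end up on oxide despite a perfect earlier XPS result.

But that requires a coating, and a different material beneath it. My plates are carbon all the way through. There is no joint to fail and no support to uncover.

A dose series would only cost me replicates at the dose requested. I'll run the usual XPS, give all six plates 200 monolayers, profile several droplets on each, and report the mean angle with its spread between plates.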